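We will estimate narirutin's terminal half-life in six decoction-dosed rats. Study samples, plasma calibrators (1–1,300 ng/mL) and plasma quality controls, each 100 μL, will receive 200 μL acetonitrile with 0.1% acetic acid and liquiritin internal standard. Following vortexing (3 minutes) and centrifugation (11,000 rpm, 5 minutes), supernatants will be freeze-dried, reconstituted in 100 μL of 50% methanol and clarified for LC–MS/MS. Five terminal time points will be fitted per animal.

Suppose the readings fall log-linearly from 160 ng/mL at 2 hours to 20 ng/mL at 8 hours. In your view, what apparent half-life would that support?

Let's start with the slope. Going from 160 to 20 ng/mL is an eightfold fall, or three halvings, in six hours. Both ends sit comfortably inside the calibration range, and the lowest reading is twenty times the bottom calibrator, so we aren't fitting noise at the assay's floor.

Now we can ask whether the preparation could distort that slope. Some narirutin might be carried down with the precipitated protein and discarded. If we lose a constant fraction, the line on our semilog plot simply shifts down with its slope unchanged. Even that shift should be corrected, because our calibrators are made in plasma and go through the same precipitation, drying and reconstitution. Liquiritin, a related flavanone glycoside, also helps correct for tube-to-tube losses.

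To change the half-life, we would need recovery to vary with concentration, and to do so differently in samples and calibrators. How much would it take? If the true half-life were 3 hours, 160 would fall to 40 ng/mL, so we would have to lose an extra, uncorrected half of the analyte at the last point. Two volumes of acidified acetonitrile denature binding proteins, and this fairly polar glycoside should stay in the aqueous organic supernatant. Any saturable loss that large should also show up in the low calibrators and quality controls. We have no good reason to expect it here.

So we take the rate constant as ln(8) divided by 6 hours, about 0.35 per hour, and dividing ln(2) by that gives an apparent terminal half-life of 2 hours over the 2 to 8 hour window. We would fit each rat's five points separately and summarize the six estimates, keeping the word apparent because a decline after oral dosing can reflect absorption as well as elimination.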